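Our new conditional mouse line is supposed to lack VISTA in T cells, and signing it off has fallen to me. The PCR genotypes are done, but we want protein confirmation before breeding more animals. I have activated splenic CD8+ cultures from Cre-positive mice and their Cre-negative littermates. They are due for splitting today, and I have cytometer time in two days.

Reseed every culture at a minimum of 3 × 10⁶ live cells/mL today. That is my priority, because the customary split to a million per mL would clear VISTA from the surface by tomorrow, even with the gene intact. A mouse with failed deletion could then pass as a knockout, and I might shrug off dim littermates as a consequence of activation. Blasts kept crowded should stay positive through my booking.

For each animal I'll count, spin and resuspend in at most 1 mL per three million cells. Nine million would get 3 mL, enough for fifteen 200 µL wells in a 96-well plate. A low yield means fewer wells, and both genotypes get the same concentration. They'll be hungry, so I'll inspect color and viability daily and exchange some medium as needed.

I'll stain alongside an isotype today, tomorrow and on the final day. Unless the Cre-negative cells are convincingly positive, I can't certify anything. The density figure hasn't been confirmed beyond one lab, so spare littermate cells at 0.5, 1, 2, 3 and 5 million per mL will tell me where it lies for us.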